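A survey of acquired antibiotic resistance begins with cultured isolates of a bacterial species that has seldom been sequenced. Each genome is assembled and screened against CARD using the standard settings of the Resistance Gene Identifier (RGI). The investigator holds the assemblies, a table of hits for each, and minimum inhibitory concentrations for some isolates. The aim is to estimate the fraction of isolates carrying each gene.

Each table arises by predicting proteins and aligning them to references. An alignment earns a bitscore S, which is compared with a gene-specific cutoff C. Exact matches are Perfect, others passing C are Strict, and the remainder are Loose and hidden by default.

Let R be the reference's score against itself, and D the score a variant loses through its differences. Then S = R − D, so the variant disappears whenever D > R − C. If C lies close to R, a few substitutions suffice. Thus a complete floR with 99% identity can go unreported in florfenicol-resistant *Flavobacterium psychrophilum*. All isolates sharing a variant share its D, so apparent carriage can be zero even with flawless assemblies.

It follows that presence must be judged independently of C.

1. Recover the hidden hits with `rgi main --include_loose`. Using `--include_nudge` is insufficient, because it promotes hits of at least 95% identity regardless of length.
2. For protein homolog models, filter every category at 80% identity or more and 80–120% of reference length, requiring alignment across most of the reference.
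3. Since these starting values are unvalidated, sort by identity and look for a gap. Inspect intermediate hits and those with `Best_Hit_Bitscore` just under `Pass_Bitscore`.
4. Search all assemblies with ResFinder, retaining imperfect matches.
5. Count intact genes supported by both tools, settling conflicts by direct alignment. Neighboring mobility genes and unusual GC content support acquisition.
6. Compare with susceptibility, since presence does not prove function. For unexplained resistance, search annotations and accessory genes, listing candidates separately. Point mutations require their own analysis.

Divide carriers by isolates screened, and describe negatives as "not detected", giving versions and thresholds. How often genes are missed is unknown, and C can change between releases, so test a known carrier of the variant if available.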